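In W303 ade2-1 yeast, which cannot make adenine, mitochondrially targeted Mesoplasma florum Lon protease (mf-Lon) visibly depletes overexpressed mitochondrial GFP carrying its degradation tag only once adenine runs low. Harvesting during exponential growth, or from rich or minimal medium with 50 mg/L added adenine, makes a working system look broken.

Adenine supply controls this loss, but how is unknown. High adenine isn't established to switch the protease off, so other targets, especially scarce ones, might be depleted before induction.

For an endpoint test, grow cells for 16–18 hours at 30°C and 180 rpm without diluting back. Use 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L each of the other standard amino acids, and 7.6 mg/L para-aminobenzoic acid. Add uracil if required. Most cells lose most of their signal. They are also adenine-starved and accumulate pigment that fluoresces in the mCherry channel.

For timed depletion, grow cells with 50 mg/L adenine to OD600 1.2–1.5. Wash and resuspend at about OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. The signal is lower after 2–3 hours. Harvest protease-free and untagged controls alongside, since untagged GFP brightens.

If your target also resides outside mitochondria, blot isolated mitochondria, because whole-cell extracts can hide the loss. To remove external protein, suspend 300 µg in 40 µL of 0.6 M sorbitol, 20 mM HEPES pH 7.4. Add 5 µL of 0.5 mg/mL proteinase K for 10 minutes on ice. Stop with 5 µL of 100 mM PMSF, then wash.

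For functional studies, replace the PIM1 coding sequence with targeted mf-Lon. This depletes less efficiently than expression from the ADH1 promoter but preserves normal respiratory growth. Include a protease-only control, since mitochondrial DNA content rises.

The adenine dependence isn't established for other targets, other adenine-requiring strains or unsupplemented rich medium, so check these first. Also pilot strains that make adenine, since withdrawal will not starve them. Human U2OS cells show partial reporter loss in ordinary medium without induction. Adenine-rich medium remains right for building protease-free strains and for precultures meant to retain GFP.

To check your target, split high-adenine cultures of the tagged strain, with and without mf-Lon, into 50 and 2 mg/L adenine at equal glucose. After about 4 hours, measure the mitochondrial target against the matching protease-free culture. If it is depleted in neither, run the GFP reporter and verify genotype, protease expression and tag before trying longer induction or more protease. If it is depleted in both, high adenine is not an off state, so rely on protease-free and protease-only controls. If it is depleted only in low adenine, use the timed shift.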